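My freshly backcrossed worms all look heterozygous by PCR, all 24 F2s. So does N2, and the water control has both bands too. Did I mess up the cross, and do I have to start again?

Your cross is probably fine, so don't start again. Both bands in the water control mean the PCR is contaminated, most likely with product from an earlier reaction, so these genotypes tell you nothing yet.

Replace the water, lysis buffer, proteinase K, master mix and working primers. Clean the bench and pipettes with 10% bleach followed by water, and set up with filter tips, away from anything used for gels. Test only water, a lysis blank, N2 and the original mutant first. If the blanks still give bands, order new primers and borrow clean pipettes.

Keep all 24 plates fed meanwhile. Once the controls behave, lyse about ten progeny together from each plate to recover their mother's genotype. Roughly six plates should be homozygous mutant.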